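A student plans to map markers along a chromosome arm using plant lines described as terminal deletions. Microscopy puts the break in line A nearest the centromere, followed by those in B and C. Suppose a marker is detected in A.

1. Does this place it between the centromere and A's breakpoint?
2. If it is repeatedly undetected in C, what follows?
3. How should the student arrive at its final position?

1. Such data arise because a marker gives a signal whenever its sequence is in the stock, wherever that sequence sits. Reading position from presence assumes that everything past the break is gone. Chinese Spring wheat line 4AL-13 violates this by retaining near-tip sequence, and published estimates misorder several other breaks on that arm. How common these problems are elsewhere is not established. Unless dense genotyping has confirmed A as a simple deletion, the placement is provisional.

2. The proximal call is unsafe, since a marker surviving a larger terminal deletion must survive a smaller one. A may hold an extra fragment, or the breaks may be misordered. Two lines cannot distinguish these explanations.

3. She should assay many markers on all lines together, with euploid, chromosome-lacking and arm-specific controls, and order the breaks by the resulting patterns. Markers that defy every ordering go in a separate bin, placed from the other lines and compared with a genetic map. She should call this marker proximal to A's break only if A and each line broken farther out carry it.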